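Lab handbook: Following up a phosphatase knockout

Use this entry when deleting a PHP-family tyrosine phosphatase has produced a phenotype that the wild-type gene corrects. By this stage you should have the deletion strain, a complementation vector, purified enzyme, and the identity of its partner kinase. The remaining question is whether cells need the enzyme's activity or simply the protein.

People usually complement with a mutant that is inactive on p-nitrophenyl phosphate or phosphopeptides. However, a metal-binding histidine mutant can fail both tests and still dephosphorylate the kinase. How often is unknown, so check yours.

1. Include a motif III arginine-to-alanine mutant, because it is a better candidate for complete inactivity.
2. Incubate each mutant with phosphorylated kinase for two hours, alongside wild-type and no-enzyme controls, to expose residual activity.
3. Immunoblot, keeping only mutants that leave phosphotyrosine per kinase unchanged while wild type lowers it.
4. Complement with these. Rescue supports a noncatalytic role if cellular kinase also stays hyperphosphorylated.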